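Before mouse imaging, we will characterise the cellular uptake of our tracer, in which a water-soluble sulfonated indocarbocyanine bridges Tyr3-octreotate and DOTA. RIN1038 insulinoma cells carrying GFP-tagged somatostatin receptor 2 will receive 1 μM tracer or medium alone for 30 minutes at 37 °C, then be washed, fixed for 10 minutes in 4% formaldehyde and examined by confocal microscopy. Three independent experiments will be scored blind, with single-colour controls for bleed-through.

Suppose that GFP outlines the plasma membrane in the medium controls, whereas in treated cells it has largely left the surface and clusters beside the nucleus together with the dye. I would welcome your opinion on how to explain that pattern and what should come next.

The telling detail is that the receptor itself moves. At 1 μM, a dye conjugate could enter cells by fluid-phase uptake or nonspecific sticking, and the design includes no blocking condition. Neither route, however, would clear GFP-tagged receptor from the surface and collect it in the same compartment as the dye. The sulfonated, DOTA-bearing peptide is also unlikely to cross membranes passively. Fixation is shared with the medium controls, and the single-colour controls address bleed-through.

The pattern is therefore well explained by agonist-induced internalisation. The tracer binds and activates somatostatin receptor 2, and the two travel to the perinuclear recycling and trans-Golgi region, as expected for an octreotate agonist after 30 minutes at 37 °C. The conjugate has evidently retained its receptor activity.

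Because 1 μM is far above the nanomolar affinity desired for imaging, the next step is to measure affinity with the metal-loaded tracer and quantify uptake at low nanomolar concentrations, with and without excess octreotide. If affinity and serum stability are good, proceed to mouse imaging with a blocked group.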